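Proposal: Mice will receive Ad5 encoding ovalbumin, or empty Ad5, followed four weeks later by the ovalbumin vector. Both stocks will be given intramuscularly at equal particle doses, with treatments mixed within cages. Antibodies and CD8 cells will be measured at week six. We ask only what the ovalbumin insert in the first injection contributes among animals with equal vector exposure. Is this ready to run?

Review: Cage effects are the usual objection, but mixing treatments within cages answers it.

More interesting is that the controls meet the carrier before it delivers their antigen, and immunity to a carrier can weaken its next delivery. In mice, earlier Ad5 usually reduces antibody and CD8 responses to an encoded antigen, exaggerating a prime's total benefit. Labs' results vary, so anyone claiming that total should check against buffer-first animals.

Your question, however, concerns the insert alone, at equal vector exposure. Whatever the first dose of particles does belongs in both groups, and empty Ad5 puts it there. Run the study as written, subtract the groups' mean log responses, and report the difference as the antigen-specific effect of priming.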